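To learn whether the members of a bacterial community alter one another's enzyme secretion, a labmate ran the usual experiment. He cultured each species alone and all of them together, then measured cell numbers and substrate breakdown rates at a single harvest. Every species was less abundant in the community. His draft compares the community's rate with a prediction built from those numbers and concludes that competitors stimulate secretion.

Almost anyone would begin as he did, dividing each monoculture's activity by its cell count and multiplying by the count in the community. However, secreted activity can reach a ceiling as density rises. A species that drops to a third of its numbers while staying near that ceiling still supplies nearly all its enzyme, yet this arithmetic credits it with a third. The rest gets mislabelled as stimulation.

Before resubmitting, he should confirm that rates add in pooled supernatants. He should then grow every species alone to final densities bracketing its two counts, holding substrate and harvest time constant. For each, he should test proportionality against V(n) = un/(K + n), with ceiling u and half-saturation density K.

Adding the fitted values at community counts gives P, and adding them at monoculture counts gives S, which should match the plain sum of measured monoculture rates. Growth accounts for P − S. Only the observed rate minus P suggests altered secretion, and it must exceed fitting and counting uncertainty. If all species remain at their ceilings, the plain sum is already the right expectation.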